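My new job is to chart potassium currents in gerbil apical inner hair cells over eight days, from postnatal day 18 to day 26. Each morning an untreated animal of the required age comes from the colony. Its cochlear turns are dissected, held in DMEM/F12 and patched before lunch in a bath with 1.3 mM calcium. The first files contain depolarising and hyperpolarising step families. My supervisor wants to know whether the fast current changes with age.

A hasty plot of total outward current would mix fast BK current with the slow delayed rectifier, so a change in either could be credited to the wrong channel. I need to separate them by their timing.

Does the eight-day span need special handling? When explants spend days in ordinary medium, millimolar calcium suppresses the resting transducer current and the cells regress. BK disappears by about day 5 and the immature rectifier I_K1 returns, which is why long cultures benefit from 40 µM calcium. Here, though, the eight days pass in the animal, with the hair bundles bathed in endolymph. Every preparation is only hours old. I can keep the usual solutions and read the series as an ordinary comparison of ages.

1. I will record at one temperature and from the same apical region, noting capacitance and series resistance. Currents of several nanoamperes produce appreciable voltage errors, so I will compensate and correct for the remainder.
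2. I will step from −84 mV and measure BK near −25 mV at 0.7–1 ms, before the slow current has developed much.
3. I will subtract that early value from the current at about 160 ms, at the same voltage, to obtain the delayed rectifier.
4. I will measure the KCNQ4 current at −124 mV as the peak inward current minus the steady level after deactivation.
5. I will plot each component against age, both as amplitude and divided by capacitance, so that cell growth is not mistaken for a change in current density.
6. I will average cells within each animal, use several animals per age, and estimate the trend with its confidence interval.

If BK changes across these fresh preparations, I will report it as a change with age. If it stays level, I will report that, along with how large a change the data could have missed.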